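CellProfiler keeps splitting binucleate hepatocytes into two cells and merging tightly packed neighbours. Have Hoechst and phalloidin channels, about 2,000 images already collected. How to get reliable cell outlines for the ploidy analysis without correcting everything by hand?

Switch to Cellpose for the outlines, since CellProfiler's usual approach grows one cell from each nucleus.

- Run the cyto3 model on phalloidin with your measured cell diameter, omitting Hoechst if binucleates still split.
- Correct 10 to 20 varied images in its interface, retrain, and batch process the rest.
- Import the masks into CellProfiler, segment nuclei separately, and assign them with RelateObjects.
- Exclude border cells, then classify ploidy by nuclear count and integrated Hoechst intensity after illumination correction.

Check the binucleate fraction against about 200 hand-scored cells from other images, covering every condition. If you must stay within CellProfiler, merge nuclei a few pixels apart with SplitOrMergeObjects and use those as seeds for propagation on phalloidin.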